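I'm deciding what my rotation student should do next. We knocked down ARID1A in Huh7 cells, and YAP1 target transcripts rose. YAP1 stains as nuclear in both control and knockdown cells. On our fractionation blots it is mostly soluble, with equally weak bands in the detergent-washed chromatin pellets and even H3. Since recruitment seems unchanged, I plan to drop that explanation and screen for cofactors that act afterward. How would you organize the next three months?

Spend the first weeks retesting recruitment, because the screen depends on it. Nuclear staining with a mostly soluble blot signal may mean that YAP1 came off during extraction. That can flatten a real difference while leaving H3 untouched. Routine fractionation is normally fine for localization when imaging agrees, but here you should trap the complexes in intact cells with DSP, a cell-permeable, reducible crosslinker.

Have your student process each 10 cm dish this way:

1. Wash out all medium, then incubate for 30 minutes at room temperature in 6 mL PBS with 1 mM DSP, just diluted from DMSO.
2. Add 180 µL of 1 M Tris pH 8.0, wait 15 minutes and wash three times in PBS.
3. Extract with 400 µL of 50 mM Tris pH 8.0, 150 mM NaCl, 6 M guanidine hydrochloride, 1% Tween-20, 0.5% deoxycholate and 0.1% SDS. Include RNase and protease inhibitors, but no reductant.
4. Pellet at 15,000 × g for 10 minutes at 4°C. Clear the guanidine with five 400 µL PBS rinses, resuspend in PBS and repellet at 10,000 × g for 2 minutes.
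5. To distinguish chromatin association from simple insolubility, sonicate briefly in 100 µL of the extraction buffer without guanidine. Add 2 mM CaCl₂ and micrococcal nuclease, titrated by DNA release on a gel, for 30 minutes at 37°C. Centrifuge at 20,000 × g for 30 minutes.
6. Add LDS buffer with DTT to both fractions, sonicate the pellet and heat both at 70°C for 10 minutes. Blot equal cell equivalents.

Expect little actin and about half the retained YAP1 in the nuclease supernatant. Check H3 in the matching pellets, where histones stay.

This approach has mostly qualitative support, and losses differ among labs without a known cause, so include DSP-free controls and parallel immunofluorescence. If knockdown reproducibly raises nuclease-released YAP1, pursue recruitment. If recovery is good and similar in both conditions, the cofactor screen is reasonable, although subtle or site-specific changes remain possible.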